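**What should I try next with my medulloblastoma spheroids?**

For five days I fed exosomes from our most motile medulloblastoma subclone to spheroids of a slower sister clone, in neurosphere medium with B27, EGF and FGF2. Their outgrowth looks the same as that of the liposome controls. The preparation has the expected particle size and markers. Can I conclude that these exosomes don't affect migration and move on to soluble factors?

**Best answer**

Matching outgrowth can arise from inactive exosomes, but also when recipients already get enough stimulation from their own exosomes and the medium's growth factors. That saturation is plausible but unproven, so check for hidden activity.

Find a GW4869 dose (try 10–20 µM) that lowers vesicle release per cell while sparing viability for all five days. Repeat both treatments with and without it, matching DMSO. Your key comparison is exosomes against liposomes in inhibited spheroids. If the drug slows migration and exosomes restore some, they can support movement when the recipients' own supply runs low.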